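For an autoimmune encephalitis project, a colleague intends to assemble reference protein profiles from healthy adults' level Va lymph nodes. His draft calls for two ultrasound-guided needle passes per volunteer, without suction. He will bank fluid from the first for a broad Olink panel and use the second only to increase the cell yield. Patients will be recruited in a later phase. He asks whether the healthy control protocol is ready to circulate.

The draft needs one major change, because it throws away the best protein sample. In healthy Va nodes measured by Olink, the opening flush from pass two yields more soluble signal than the opening flush from pass one, and donors resemble each other more closely. Both qualities are valuable in a reference set.

Repeat passes are said to look red at times, which makes them easy to write off as blood. Yet blood put through the same procedure gives a weaker profile, missing hundreds of proteins found in the aspirate. Those proteins probably come from the node or its lymph, although leakage from needle-damaged cells has not been excluded.

The revised protocol should read as follows.

1. Sample the same node twice under ultrasound by capillary action, with a new 23G needle for each pass.
2. Wash each needle through with four successive 1 mL portions of ice-cold PBS, giving eight labeled tubes. Log their color, and reject none for redness alone.
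3. Completely fill a third, identical needle with that volunteer's finger-prick blood, and handle it exactly like the others.
4. Centrifuge for 5 minutes at 400 g. Combine only the aspirate cells, and store each supernatant individually at −80°C.
5. Submit the opening flush from pass two with the corresponding blood flush. Subsequent washes carry less signal.
6. Leave out of the node reference any protein that fails to exceed matched blood.

Diseased nodes may behave differently. When patients join, he should measure a few intended targets in both opening flushes and the blood control from three or four of them. If pass two beats both, he should use it. If pass one is at least as good and above blood in every patient, one puncture will do unless he needs the cells, and his banked first-pass controls will provide the matching comparison.

He should circulate the healthy protocol with pass two as its protein sample and the blood control added.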